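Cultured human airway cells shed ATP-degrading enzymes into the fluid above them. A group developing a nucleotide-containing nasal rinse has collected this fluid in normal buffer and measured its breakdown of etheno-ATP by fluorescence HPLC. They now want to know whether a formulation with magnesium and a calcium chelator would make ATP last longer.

Treat ADP as a pool with an inlet and an outlet:

ADP accumulated = ADP made from ATP − ADP hydrolyzed.

One measured difference cannot determine two flows. Different enzymes may carry each flow, so the ion preferences of the most prominent enzyme cannot settle them either. Among enzymes released from bladder lamina propria, chelating calcium with magnesium present widens the inlet and shuts the outlet. ATP vanishes sooner and ADP collects. That pattern is not consistent across labs and needs testing in airway fluid.

Could AMP report the outlet? It cannot do so reliably, because ENPP enzymes make AMP directly from ATP. It follows that the outlet needs its own reaction.

Exchange equal portions of cell-free fluid, with identical washes, into 1.8 mM Ca²⁺ plus 1.2 mM Mg²⁺, or 1.2 mM Mg²⁺ plus 5 mM EGTA. Give separate tubes 2 µM etheno-ATP or etheno-ADP at 37°C, and quench timed samples in cold pH 4 buffer. Plot 100 × substrate / total etheno-purines over an hour. Claim protection only if ATP declines more slowly, and judge ADP removal from the ADP tubes.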